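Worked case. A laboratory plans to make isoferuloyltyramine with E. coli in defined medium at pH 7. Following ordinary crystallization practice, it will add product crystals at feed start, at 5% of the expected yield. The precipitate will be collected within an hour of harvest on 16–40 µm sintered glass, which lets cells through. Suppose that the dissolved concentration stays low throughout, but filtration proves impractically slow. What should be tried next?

Solution. The usual suspect would be the bacteria, but these pores are wide enough to pass them.

Notice instead that the process controls one quantity, supersaturation, in the hope of improving another, the drainage of a cake. The two need not move together. Added crystals relieve supersaturation by providing surface, and if that surface belongs to very many particles, each may grow only a little. The solution then looks well controlled while the solid becomes harder to collect.

The low dissolved concentration in this case therefore does not clear the seeds, and adding more could waste further batches. With the close relative feruloyltyramine, pure and crude seeds both suppress the concentration spike yet worsen filtration, probably by spreading growth too thinly. They neither raise the titer nor avert the temporary fall in respiration. That evidence is slight, and for the isomer it justifies only a suspicion, although unseeded isoferuloyltyramine is known to filter well.

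The next run should omit the crystals and change nothing else. Allow the product to overshoot its solubility and nucleate spontaneously, and follow off-gas CO2 to confirm that any drop recovers. Filter the fresh broth, using the same volume, filter area and vacuum, and compare time and recovery. If seeding was responsible, this batch should drain distinctly faster. Smaller doses, sieved seeds and later addition are untested, and should be considered only if the unseeded run also fails.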